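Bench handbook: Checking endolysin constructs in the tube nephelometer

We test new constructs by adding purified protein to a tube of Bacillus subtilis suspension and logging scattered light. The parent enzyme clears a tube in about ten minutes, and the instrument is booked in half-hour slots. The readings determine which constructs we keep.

Stopping when the parent finishes is customary, but it can discard active constructs that wait over an hour before lysing rapidly.

1. Read equally dosed tubes for at least three hours, so that late clearing appears. That duration is provisional, so extend unfinished runs.
2. Include an enzyme-free tube and correct for its decline, because untreated cells also clear.
3. Report maximal rate and lag separately, because late lysis can still be fast. The rate is the steepest downward slope, and the lag ends where that tangent crosses the starting plateau.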